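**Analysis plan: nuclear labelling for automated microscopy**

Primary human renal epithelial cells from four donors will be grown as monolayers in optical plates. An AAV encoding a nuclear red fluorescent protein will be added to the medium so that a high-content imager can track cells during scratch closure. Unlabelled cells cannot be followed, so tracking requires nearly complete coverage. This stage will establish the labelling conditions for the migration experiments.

**Primary comparison.** Capsid will be settled before dose or incubation time. AAV6 is the lead candidate, with AAV2 and AAV9 carrying the same cassette as comparators. We expect AAV6 to mark most cells and the others to miss most. Testing only the familiar AAV2 and AAV9 could select the better of two poor options.

**Dosing.** A spare well from each donor will be counted. Vector volume in mL will equal that count multiplied by 100,000 vector genomes per cell, divided by the titre in genomes per mL.

**Endpoint.** At 72 hours, we will divide reporter-positive live nuclei by all live nuclei, identified with Hoechst and a dead-cell stain. Wells without vector will set the threshold, and exposure will remain fixed. Capsids will be compared within each donor, because the expected ranking rests on little evidence.

**Decision.** The capsid with the greatest coverage will be titrated to the lowest dose that supports tracking without loss of viability or increased injury markers. Longer incubation will be explored only if every capsid performs poorly.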